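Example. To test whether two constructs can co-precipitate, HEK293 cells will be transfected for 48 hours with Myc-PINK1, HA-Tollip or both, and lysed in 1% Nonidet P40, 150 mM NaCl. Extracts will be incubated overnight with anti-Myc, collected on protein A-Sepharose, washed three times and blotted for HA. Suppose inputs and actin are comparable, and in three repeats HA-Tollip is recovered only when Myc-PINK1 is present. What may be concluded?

Let's ask what co-immunoprecipitation relies on. It works best with soluble proteins whose complexes survive mild detergent. PINK1 is partly mitochondrial and Tollip associates with endosomes, so could we be collecting shared membrane fragments? With 1% Nonidet P40, those membranes should largely dissolve, and transfected PINK1 also has a cytosolic pool, so this is an unlikely explanation in a normally cleared extract.

Could Tollip simply stick to the antibody or beads? Our HA-Tollip-only sample tests that. With comparable input it gives no recovery in three repeats, so the signal depends on Myc-PINK1.

We might also worry that overexpression drives an association that would be rare at natural levels. It could, especially as endogenous PINK1 is normally scarce. But we asked whether these two constructs can co-precipitate, and their abundance is part of those conditions. It would matter only if we extended the claim to the native proteins.

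We can conclude that HA-Tollip reproducibly co-precipitates with Myc-PINK1 from co-transfected HEK293 cells under these lysis and wash conditions. Whether they touch directly, or associate at endogenous levels in intact cells, remains a separate question.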